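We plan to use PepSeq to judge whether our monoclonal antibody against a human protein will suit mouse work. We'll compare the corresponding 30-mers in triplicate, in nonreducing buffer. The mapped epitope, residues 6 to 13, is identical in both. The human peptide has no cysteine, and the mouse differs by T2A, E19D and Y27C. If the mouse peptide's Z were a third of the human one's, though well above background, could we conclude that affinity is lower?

You would be comparing molecules that share a binding site but differ elsewhere, and treating their recovery as a measure of binding strength. Recovery can respond to those outlying differences for reasons that have nothing to do with the antibody's contacts.

Of your three differences, Y27C has a predictable direction, and it works against the mouse peptide. You could therefore reject an antibody that binds the mouse protein perfectly well, or wrongly decide that its epitope reaches residue 27.

Introducing a lone cysteine tends to lower PepSeq enrichment even that far from the epitope, and you shouldn't expect a compensating gain from dimers. Disulfides are a possible cause, though untested, and the penalty's size needs measuring in your own system. T2A and E19D may contribute too, since other flanking changes can shift Z substantially in either direction.

The result would show recognition of the mouse peptide, but not weaker affinity. Add the mouse sequence with tyrosine restored at 27, each single change on the human background, and human variants with cysteine at several other flanking sites. A general penalty should appear across those cysteine variants. Before giving up on the antibody, compare the two proteins by surface plasmon resonance.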